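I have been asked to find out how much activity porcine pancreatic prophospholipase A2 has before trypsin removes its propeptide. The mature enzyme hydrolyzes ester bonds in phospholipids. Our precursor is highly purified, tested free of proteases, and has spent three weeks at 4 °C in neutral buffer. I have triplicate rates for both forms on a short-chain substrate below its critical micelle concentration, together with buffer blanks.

Could those three weeks have inflated my rates? With single-chain urokinase they could, because the active enzyme apparently cuts its own precursor, even the plasmin-resistant K158E mutant. I would keep that protein in 10 mM benzamidine and remove the inhibitor by size exclusion just before assaying. But that problem requires an enzyme capable of activating its precursor. Mine cuts lipid esters and cannot remove a propeptide. I will use the rates I have, subtract the blanks, divide by protein concentration, and report the precursor's activity relative to the mature enzyme.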